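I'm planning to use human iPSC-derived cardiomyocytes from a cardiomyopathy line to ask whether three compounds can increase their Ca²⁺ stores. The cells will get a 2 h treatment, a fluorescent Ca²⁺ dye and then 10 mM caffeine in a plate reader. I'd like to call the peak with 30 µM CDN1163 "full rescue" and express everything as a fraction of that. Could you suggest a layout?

Hold off on that definition of full rescue. In HL-1 cells loaded with Calcium 6, two hours of CDN1163 makes the caffeine peak taller, but also pushes half-decay from a few seconds to the better part of a minute as the dose increases. Whether iPSC-derived cells do the same is unproven, so start with the HL-1 precautions and check your own line.

Devote the first plate to matched DMSO and CDN1163 at 1, 3, 10 and 30 µM. Take a 10 s baseline and follow the caffeine response for 3 min, with a reading every 2 s. Extract the rise above baseline and the time needed to lose half of it. A peak-only export would hide any prolongation.

If 30 µM raises the peak and decays much like DMSO, it can serve as an amplitude reference. If it lingers, try a lower dose first, accepting it only if the peak is still raised and half-decay is near vehicle. Failing that, keep CDN1163 just as a check on responsiveness.

For your three compounds, report amplitude as a fold change over DMSO-treated cells of the same line, paired with half-decay at every dose.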